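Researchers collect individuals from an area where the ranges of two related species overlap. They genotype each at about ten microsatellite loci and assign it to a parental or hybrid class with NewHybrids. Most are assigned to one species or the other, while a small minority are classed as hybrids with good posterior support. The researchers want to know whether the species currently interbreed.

**Question 1. Could these assignments occur if the species never crossed?**

Yes. Repeated mutation produces alleles of matching length in diverged species, and a short panel cannot reliably tell chance matches from mixed descent. Something like one pure individual in ten may be labeled a hybrid, enough to suggest a whole hybrid zone. Strong posterior support offers no guarantee. The rate is poorly established across species and cutoffs, so it must be estimated for each panel. Numerous or diagnostic loci reduce the risk.

**Question 2. How should the researchers test the calls with their present markers?**

They should first assemble pure references of each species, both near the overlap and distant from it. From these they simulate parentals, F1s, F2s and backcrosses, and classify them exactly as they did the real sample. They then calculate:

f = simulated parentals called hybrid / all simulated parentals

Among N pure individuals, N × f false calls are expected. This is the central comparison, since an observed count within the uncertainty of that value does not show that any hybrids exist.

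Next they compare individual assignments with Structure at K = 2. Structure misses some true hybrids, so calls it does not support remain unresolved. Finally, they rerun with and without references and on subsets, distrusting assignments that shift.

**Question 3. What would settle the matter, and what can be said beforehand?**

Candidates and references should be genotyped at thousands of SNPs. True recent hybrids will show mixed ancestry and intermediate positions on the principal component dividing the species.

To assess timing, the researchers compute D = (ABBA − BABA)/(ABBA + BABA) for distant A, overlap A, overlap B and an outgroup, in that order, judging significance by block jackknife. Current local gene flow predicts a positive value. Similar sharing inside and outside the overlap points to past exchange or none, and mitochondrial mismatches alone cannot demonstrate current crossing.

An absence of SNP admixture in shared habitat supports strong isolation. Before confirmation, the hybrids are putative and imply nothing about fertility or leaky barriers.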